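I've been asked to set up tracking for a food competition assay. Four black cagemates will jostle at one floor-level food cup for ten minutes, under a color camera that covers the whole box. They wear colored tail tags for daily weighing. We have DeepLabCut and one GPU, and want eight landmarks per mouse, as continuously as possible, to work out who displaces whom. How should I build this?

All the information is in the moments when similar bodies are pressed together. That is bad territory for any method that finds parts first and decides their owners afterward. Overlap probably makes the second decision ambiguous, so parts go unassigned or end up on the wrong individual.

If I reach for multi-animal mode, I'll get clean tracks of mice approaching the cup, then holes and swaps during the shove. I could miss displacements or credit them to the loser. Labeling thousands more frames is known to do little for this.

But the same four mice are always in view, and the tags show who is who. That lets me use a single-animal project, which predicts every named point and can get more of them right in a crowd.

I'll set `multianimal=False` and list 32 parts, one for each pairing of tag and landmark, such as `yellow_nose`. Skeleton links stay within a mouse. I'll label all four by their tags, favoring scrums at the cup, in rounds of about 200 frames until held-out accuracy flattens. My score will be the share of all hand-labeled points recovered with the right mouse, part and position. Before counting displacements, I'll flag sudden jumps and impossible body lengths, since this mode can misplace more points.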